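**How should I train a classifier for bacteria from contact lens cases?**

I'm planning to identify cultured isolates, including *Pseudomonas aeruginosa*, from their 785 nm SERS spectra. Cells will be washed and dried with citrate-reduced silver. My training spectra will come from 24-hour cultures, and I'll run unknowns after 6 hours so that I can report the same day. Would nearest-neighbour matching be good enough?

**Best answer:** Match the harvest times before choosing an algorithm. In some *P. aeruginosa*, pyocyanin dominates washed cells at 6 hours but is insignificant at 24, even from blue-green broth. An unknown could therefore miss its own species.

Isolates vary, so compare yours at 3, 6 and 24 hours on three days, all at optical density 0.3. Run a pyocyanin standard, blank colloid and the filtered last wash too, and wash more if that wash shows pigment. Then collect training and unknown spectra at one density and one harvest time, trying 6 hours first.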